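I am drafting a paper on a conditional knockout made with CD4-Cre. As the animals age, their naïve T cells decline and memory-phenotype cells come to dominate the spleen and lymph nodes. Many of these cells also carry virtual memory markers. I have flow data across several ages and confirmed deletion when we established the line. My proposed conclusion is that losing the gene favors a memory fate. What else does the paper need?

It needs proof that the memory-phenotype cells are mutant. My first suspicion is that they descend from the few cells Cre missed. When mutant T cells fail, those cells multiply in the lymphopenic animal, turn CD44-high, and can acquire virtual memory markers. Your original deletion check would not have revealed this.

From young and aged animals, purify the naïve, CD62L+CD44+, and CD62L−CD44+ fractions of both CD4 and CD8 cells. Amplify the floxed and deleted alleles from each fraction's DNA.

If you see both products, measure the floxed exon by qPCR relative to an unaffected locus and Cre-negative floxed cells. Then r = 2^(−ΔΔCt) gives the share of cells with an intact copy for a hemizygous gene. For two floxed alleles, that share runs from r to min(2r, 1). Correct your mutant counts accordingly.

Should the gene be retained, conclude that mutants were lost and undeleted cells replaced them, and drop the fate claim. Complete deletion would leave both altered differentiation and homeostatic expansion open. Until you know, describe only the surface phenotype.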